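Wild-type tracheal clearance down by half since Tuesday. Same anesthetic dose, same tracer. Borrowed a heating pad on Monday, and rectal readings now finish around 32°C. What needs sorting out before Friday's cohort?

Sort out the warming first. At 32°C the mice are about five degrees too cold, which slows ciliary beating and deepens anesthesia at the same dose. That could plausibly halve clearance, and the timing points to the borrowed pad.

It may be switching itself off, as many household pads do, or it may be running cool, heating unevenly or sitting under too much padding. Today, tape a thermometer where the mouse lies, under a folded towel, and log it for a full session, looking for a steady 37 to 38°C. Check the rectal probe against a trusted thermometer in 37°C water too, and insert it a consistent 1.5 to 2 cm, since shallow placement reads low.

Ideally, get the original pad back or use one with rectal feedback set to 37°C. Failing that, use a circulating water blanket, adjusted to the rectal reading. Preheat for 20 minutes, warm each mouse from the moment of induction, and drape it during dosing and transfers, when heat is easily lost. Deliver tracer only at 36.5 to 37.5°C, record temperature every five minutes, and continue warming through any recovery.

By Thursday, run three or four wild types this way. If clearance returns to your usual range, go ahead on Friday. If it stays low in warm mice, check what else moved with the pad, especially body angle and exposure to dry drafts, then try freshly prepared anesthetic and tracer. Postpone the cohort if the controls still haven't recovered.

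Flag every run since the pad arrived and repeat those that matter, because a temperature correction after the fact won't be reliable. On Friday, interleave controls with experimental animals so that any remaining drift affects both equally.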